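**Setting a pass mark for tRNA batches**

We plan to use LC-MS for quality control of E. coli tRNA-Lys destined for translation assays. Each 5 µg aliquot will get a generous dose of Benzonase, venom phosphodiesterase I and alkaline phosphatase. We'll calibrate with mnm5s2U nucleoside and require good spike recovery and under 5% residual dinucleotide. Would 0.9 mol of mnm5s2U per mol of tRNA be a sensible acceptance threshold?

**Best answer**

An absolute threshold assumes that your workup converts every target residue into the one species you calibrate. With heavily modified molecules that is risky, since reagents can find routes that ordinary substrates never offer. DNA footprinting has an example: reactions intended to cut at guanine and adenine also cut at the thymine analogue aminoallyl-dU, by an unknown mechanism, adding unexpected bands.

Your unusual substrate is the wobble uridine. Whatever leaves the digest in another form will be scored as missing modification, so you could discard perfectly good batches.

This enzyme combination can release part of the mnm5s2U as an unidentified product 154 Da heavier, and both your controls miss it. It apparently arises as the dinucleotide is cleaved, and a free spike never undergoes release from RNA. The evidence is qualitative, so there is no correction factor to borrow.

Before fixing a threshold, digest a known amount of an mnm5s2U oligonucleotide. Search the full positive-mode chromatogram at m/z 458.1 ± 0.2, as well as 304.096 and 610.121. If the extra forms are negligible, keep your calibration. Otherwise, calibrate and sum all three, or validate a different digestion before rejecting any batch.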